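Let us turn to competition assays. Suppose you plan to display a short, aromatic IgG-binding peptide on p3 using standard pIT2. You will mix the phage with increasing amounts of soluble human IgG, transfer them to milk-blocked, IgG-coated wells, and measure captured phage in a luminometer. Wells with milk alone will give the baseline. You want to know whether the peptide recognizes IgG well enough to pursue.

If the milk wells light up while non-displaying phage stay dim, reclone before judging the peptide. Replace pIT2's 27-residue His/myc linker with exactly three alanines, then repeat both kinds of well with anti-phage detection. That long linker can make a selective hydrophobic peptide stick to milk-blocked wells, and your luminometer counts those phage too. The short spacer lowers this background and preserves target binding. We know that for just one IgG-binding peptide, and whether length or tags are responsible is unsettled. If IgG wells now stand clear, run your competition with the short construct.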